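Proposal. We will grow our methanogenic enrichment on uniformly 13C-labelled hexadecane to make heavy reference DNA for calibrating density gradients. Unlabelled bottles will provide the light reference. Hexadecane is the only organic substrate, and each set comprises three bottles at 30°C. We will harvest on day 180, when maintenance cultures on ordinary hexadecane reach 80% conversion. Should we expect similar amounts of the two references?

Review. Dilution of the label by other organic food would be most readers' concern, but none is supplied. I would question instead the use of a familiar condition's schedule for an unfamiliar one, since stopping early disguises slowness as poor capacity. Bud clusters of the garden plant Impatiens, for instance, seem to resist gene transfer after the customary three days with Agrobacterium, yet accept genes after six.

Here the unfamiliar condition is the labelled feed. Expect a real risk of much less heavy DNA, which you might blame on an inherently poor yield. Although carbon isotope effects are normally a few percent, such cultures can lag by one to two months on fully labelled hexadecane. The cause is unknown.

Please budget a year, track methane above substrate-free controls, and harvest each set at 80% conversion, or 9.8 moles of methane per mole of hexadecane supplied. Failing that, stagger labelled harvests near days 190, 250 and 305, and unlabelled ones near days 160, 180 and 205. Prepare the references from bottles of similar measured conversion.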